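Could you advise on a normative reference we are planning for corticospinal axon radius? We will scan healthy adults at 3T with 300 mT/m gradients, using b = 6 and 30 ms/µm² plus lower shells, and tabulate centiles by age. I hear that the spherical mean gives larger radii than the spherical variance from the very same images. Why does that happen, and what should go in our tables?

The difference is real in healthy corticospinal tracts, typically around 10%, although some segments show almost none. Each estimate repeats well, and reasonable diffusivity values do not reconcile them.

Most likely, the single-cylinder model omits some signal that survives at high b. Nobody has established its source in tissue. Glial processes, irregular axons and leftover extracellular signal are all candidates. In simulations with straight axons and no exchange, spherical variance cancels somas, but astrocytes and oligodendrocytes push up both radii. Variance also suffers more noise bias, so it cannot serve as your gold standard.

Derive both radii from coefficient norms averaged within coherent, high-signal segments, excluding crossings. Assess them with paired tests and Lin's concordance. Next, confirm that your pipeline recovers known cylinders at your noise level, and vary parallel diffusivity from 2.0 to 2.6 µm²/ms. Improve the acquisition or fit if recovery fails or the gap closes.

If the gap remains, publish two sets of centiles headed "effective MR radius", each identified by its estimator and neither assigned to a cell type.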